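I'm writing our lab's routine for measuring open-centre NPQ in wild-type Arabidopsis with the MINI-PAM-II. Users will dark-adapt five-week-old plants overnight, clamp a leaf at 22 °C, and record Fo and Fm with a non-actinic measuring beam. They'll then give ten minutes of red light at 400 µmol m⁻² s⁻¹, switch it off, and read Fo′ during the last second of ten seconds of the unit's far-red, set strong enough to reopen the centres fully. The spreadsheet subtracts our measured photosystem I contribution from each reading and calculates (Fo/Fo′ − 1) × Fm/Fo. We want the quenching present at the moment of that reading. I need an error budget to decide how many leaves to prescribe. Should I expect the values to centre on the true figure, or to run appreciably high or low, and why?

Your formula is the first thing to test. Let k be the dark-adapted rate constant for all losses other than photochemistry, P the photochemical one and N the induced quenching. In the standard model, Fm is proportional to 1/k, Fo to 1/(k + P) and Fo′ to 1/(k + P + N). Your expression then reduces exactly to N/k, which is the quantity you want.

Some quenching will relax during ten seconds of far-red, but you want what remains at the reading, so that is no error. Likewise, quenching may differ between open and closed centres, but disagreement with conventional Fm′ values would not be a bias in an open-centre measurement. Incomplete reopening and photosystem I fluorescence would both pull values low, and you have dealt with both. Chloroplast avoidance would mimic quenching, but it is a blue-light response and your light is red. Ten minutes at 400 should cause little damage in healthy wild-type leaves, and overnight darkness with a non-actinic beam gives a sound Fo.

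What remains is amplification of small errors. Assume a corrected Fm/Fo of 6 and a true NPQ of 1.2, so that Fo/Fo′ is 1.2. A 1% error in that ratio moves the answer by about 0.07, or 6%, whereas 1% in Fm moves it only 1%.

Which errors of that size would every leaf share? Random ones shrink with replication, but a consistent 1% shift between the two low readings would leave that 6% bias however many plants you used. Your budget therefore needs a separate term for how well the instrument holds its response between those readings.

Your description gives no warning that it fails to, and the algebra cannot supply a direction. It took experiment to find, on evidence that is still limited, that with this fluorometer switching on its own far-red source can make the measuring light slightly stronger. Fo′ is then overstated while Fo is unaffected, so you should expect the calculated NPQ to run low. I wouldn't assume the same size for every unit or setting.

Measure it by recording a nonliving fluorescent standard with the far-red off and then on, exactly as set in your routine. A leaf won't serve, because far-red changes its real fluorescence. Divide each raw Fo′ by the ratio of on to off, then subtract photosystem I. Carry the uncertainty of that ratio as a fixed term in the budget, and choose the leaf number from the between-plant scatter of your first corrected batch.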